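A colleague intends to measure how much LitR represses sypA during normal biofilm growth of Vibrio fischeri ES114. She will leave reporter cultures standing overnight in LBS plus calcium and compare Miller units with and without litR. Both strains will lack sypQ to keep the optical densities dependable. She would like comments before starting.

LitR's measured effect depends on whether sypQ is present. Under these conditions, removing LitR approximately doubles reporter activity in nonclumping cells while adding little in matrix producers. Her pair alone therefore cannot speak for normal biofilms.

She should include wild type and the litR single mutant, then assay all four as complete cultures, with wall growth recovered, lysis confirmed microscopically and activity divided by protein. That harvest still awaits validation, but aliquots leave biofilm cells out. She should retain her original pair if the fold changes agree, and report the intact pair's whole-culture result if they differ.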